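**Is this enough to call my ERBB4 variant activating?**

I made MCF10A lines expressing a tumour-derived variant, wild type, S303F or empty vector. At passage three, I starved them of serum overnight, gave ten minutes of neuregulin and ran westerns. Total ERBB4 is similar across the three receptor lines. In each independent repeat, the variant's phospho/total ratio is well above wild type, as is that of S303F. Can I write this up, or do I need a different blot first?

Overnight starvation followed by a short neuregulin pulse is the standard test, and its weakness is that it misses some activating variants. That matters when a variant looks the same as wild type. In that event, you would withhold judgement and blot MCF10A cells after eight days in serum-containing medium without EGF, with and without continuous neuregulin.

Your variant already exceeds wild type in every repeat, so there is no negative result to doubt. A positive in the short assay is useful evidence, and you can read it in the ordinary way.

Quantify bands within the linear range, divide phospho-ERBB4 by total ERBB4, and express each value relative to wild type from the same experiment. Show the individual repeats, total receptor, loading control, vector and S303F. Then describe the variant as activating, specifying increased phosphorylation after acute neuregulin stimulation in MCF10A.

You do not need the longer culture to support that statement. A growth assay would strengthen it, and would be necessary if you also wanted to claim that the variant drives proliferation.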